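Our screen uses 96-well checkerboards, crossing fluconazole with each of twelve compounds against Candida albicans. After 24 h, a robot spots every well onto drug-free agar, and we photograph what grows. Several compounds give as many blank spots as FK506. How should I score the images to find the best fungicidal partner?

Base the score on spots taken after 72 h of drug exposure. A blank spot at 24 h can hide a few survivors that later repopulate the well, and FK506 combinations can recover this way.

Incubate fresh checkerboards for three days, resuspend every well and transfer 2 µl to drug-free agar. Photograph after another 24–48 h, and favor partners that prevent recovery at doses where neither drug does alone. One cell per spot corresponds to 500 CFU/ml, so settle the final order with 72 h colony counts from larger, washed samples.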